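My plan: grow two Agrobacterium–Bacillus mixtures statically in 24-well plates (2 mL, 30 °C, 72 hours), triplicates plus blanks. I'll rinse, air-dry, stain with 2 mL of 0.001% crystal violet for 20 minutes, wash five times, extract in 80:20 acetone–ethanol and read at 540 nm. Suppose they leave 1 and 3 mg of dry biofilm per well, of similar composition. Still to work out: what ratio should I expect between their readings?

Crystal violet reports retained dye, so a threefold mass difference gives a threefold reading only if both biofilms take up the same amount per milligram. Differences in matrix chemistry could upset that, but the similar composition makes this a minor concern here.

A wrong ratio despite clean blanks and tight triplicates would point instead to the dye supply, which neither control tests. A 0.001% solution contains 10 µg/mL, so each well receives only 20 µg, or about 50 nanomoles. That is a hundredth of the usual 0.1% stain. Bacterial cells and matrix carry roughly several hundred nanomoles of anionic sites per milligram, enough to bind something like 100 µg of dye or more. Even the 1 mg biofilm can therefore probably bind several times the amount supplied.

Both biofilms will draw on the same small supply, and the extra 2 mg will have little left to capture. Incomplete uptake in 20 minutes would not restore proportionality, since delivery would then depend largely on exposed area, which is similar in both wells. The absorbances could still look respectable, up to roughly 1 for a 2 mL extract and a 1 cm path, concealing the ceiling.

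The expected ratio is therefore close to 1, perhaps 1 to 1.5, rather than 3. Comparing the spent stain with fresh solution should reveal the depletion. The remedy is to stain with 0.1% crystal violet, supplying 2 mg per well, dilute the extracts into the reader's linear range, and confirm proportionality against dry mass from parallel wells.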